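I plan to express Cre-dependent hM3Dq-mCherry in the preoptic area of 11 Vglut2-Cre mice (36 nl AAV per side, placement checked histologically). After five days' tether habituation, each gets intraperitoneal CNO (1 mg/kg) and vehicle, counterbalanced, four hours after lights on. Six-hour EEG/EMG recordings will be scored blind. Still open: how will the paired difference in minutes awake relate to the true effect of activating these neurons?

Let's follow the dose from the syringe to the scored minutes. We inject, the mouse wakes from handling, and CNO enters the circulation. Handling occurs on both days, so it largely subtracts out. Some CNO is cleared and some becomes clozapine, which enters the brain and activates hM3Dq, but can also reach native receptors. That last branch is absent on vehicle days, so it stays in our difference.

How big is it? At 1 mg/kg we expect low clozapine exposure. Subtle changes in REM sleep or bout structure are plausible, but exchanging REM for NREM does not change minutes awake. To distort a response of tens of minutes, we would need substantial sedation or arousal, which is unlikely at this dose. It matters mainly if our difference is only a few minutes.

Next we reach the neurons and their outputs. Cre dependence, small injections and histology give us reasonable confidence about which cells respond. Some preoptic glutamatergic neurons lower body temperature, however. Wake changes caused by cooling are still consequences of activation, but deep cooling could shrink the EEG enough to make sleep resemble quiet wakefulness. That requires a torpor-like state, which should be evident from the traces and a temperature check. Moderate cooling should leave EEG/EMG scoring workable.

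Finally we add up the minutes. Starting four hours into the light phase leaves plenty of room for wakefulness to rise, and recording ends before lights off on a standard cycle. We should plot hourly values too, since later recovery sleep can offset early waking.

We should therefore expect the paired difference to approximate the true net six-hour effect of chemogenetically activating these neurons, with little contribution from CNO itself. Giving mCherry-only mice the same injections would confirm that and would be needed to defend a very small effect.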